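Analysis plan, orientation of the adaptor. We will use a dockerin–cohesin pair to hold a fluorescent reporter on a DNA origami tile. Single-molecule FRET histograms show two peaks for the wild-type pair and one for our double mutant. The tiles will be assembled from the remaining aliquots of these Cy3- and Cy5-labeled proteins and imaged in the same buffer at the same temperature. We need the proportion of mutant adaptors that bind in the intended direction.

We will fit the mutant histogram using both wild-type peak positions and divide the intended peak's area by their combined area. We will report a confidence interval and an upper limit for the undetected orientation. A dye can selectively destabilize one orientation and make a weak mutation look complete, which would call for an independent comparison of labeled and unlabeled mutant if we intended to use it without dyes. Our tiles carry the very proteins we measured, under matching conditions, so the FRET fraction applies directly.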